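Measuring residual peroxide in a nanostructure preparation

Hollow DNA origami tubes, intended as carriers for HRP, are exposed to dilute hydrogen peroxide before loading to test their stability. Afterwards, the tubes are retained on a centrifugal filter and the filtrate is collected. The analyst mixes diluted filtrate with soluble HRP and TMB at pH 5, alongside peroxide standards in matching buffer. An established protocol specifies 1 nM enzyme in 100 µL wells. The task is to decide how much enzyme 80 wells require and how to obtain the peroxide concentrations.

The rate of colour formation depends on how much working enzyme is present and how fast it turns over in its surroundings. When HRP is held inside origami quantified by DNA absorbance, the stated concentration reveals neither. Open tubes at pH 5 can deliver about a fifth of the free conjugate's rate with oPD and less with TMB. Well-loaded closed cages can instead give around ten times free turnover with ABTS at pH 7.5. The evidence is mixed and the reason untested, so anyone using enclosed HRP should compare it with free conjugate in their own assay before settling amounts.

In this measurement, however, the origami stays on the filter and the enzyme is added in solution. Samples and standards contain the same free HRP, so no allowance for loading or confinement is needed.

Follow the established protocol. The plate takes 1 nM × 100 µL × 80 / 1000 = 8 pmol of HRP, plus dispensing excess. Subtract the blank, read each sample from the standard curve, and multiply by its dilution factor.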